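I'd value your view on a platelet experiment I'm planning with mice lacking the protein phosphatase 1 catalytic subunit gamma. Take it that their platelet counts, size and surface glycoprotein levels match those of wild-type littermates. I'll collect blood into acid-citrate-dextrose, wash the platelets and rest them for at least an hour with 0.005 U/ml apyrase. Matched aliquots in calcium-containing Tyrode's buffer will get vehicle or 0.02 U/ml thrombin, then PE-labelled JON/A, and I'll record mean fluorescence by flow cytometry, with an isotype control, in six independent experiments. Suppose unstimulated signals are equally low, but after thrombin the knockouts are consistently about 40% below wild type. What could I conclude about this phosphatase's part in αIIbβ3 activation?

JON/A binding reflects both the number of surface αIIbβ3 molecules and the fraction in the active conformation. A 40% deficit could arise from 40% fewer receptors, but resting glycoprotein levels and platelet size match. The remaining possibility is the internal pool, which stimulation brings to the surface and which adds roughly 20 to 50% with strong activation. Even complete failure to mobilize it would lower the total by only about 17 to 33%, and low-dose thrombin should recruit less than the full pool. Receptor number is therefore unlikely to explain the result.

Thrombin at 0.02 U/ml is roughly 0.2 nM, generally a submaximal dose on the steep part of the mouse platelet response. This leaves room to see a defect, but it also means that a modest shift in sensitivity could produce a 40% fall that disappears at higher doses. Secreted ADP amplifies the response in this range. The low apyrase concentration helps preserve ADP responsiveness during the rest, should clear a burst of released ADP only slowly, and is the same for both genotypes. These features limit how the effect is described without making it an artifact. Equally low resting signals also argue against differential activation during washing.

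The supported conclusion is that the gamma catalytic subunit contributes positively to thrombin-induced inside-out activation of αIIbβ3, and is needed for a full response at this dose. The remaining 60% shows that substantial activation can occur without it. The experiment does not establish whether the phosphatase acts at the integrin itself or further upstream, in thrombin receptor signalling or secretion, nor whether other agonists are affected. A thrombin dose-response curve with P-selectin and total αIIbβ3 staining, alongside ADP and a collagen receptor agonist, would define that scope.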